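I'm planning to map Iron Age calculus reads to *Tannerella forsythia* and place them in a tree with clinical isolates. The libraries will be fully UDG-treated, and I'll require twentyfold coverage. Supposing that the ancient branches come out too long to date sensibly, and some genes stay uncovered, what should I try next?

Most people would blame deamination, but your UDG treatment removes nearly all of that. I'd look at how the two groups are obtained: one is cultured, and the other is whatever sticks to a reference. When the portion sampled differs, the difference gets credited to the subject. Replication origins can seem to strengthen just because a deletion brings the PCR site nearer the signal's peak.

Your ancient reads may likewise come from elsewhere in the genus, making a species gap look like rapid evolution. *Candidatus* Tannerella abscondita often occurs in old calculus and maps to *T. forsythia*. It brings surplus SNPs and lacks prtH and forsylisin, so it looks like a lineage predating virulence.

So try de novo assembly, sample by sample. Cluster the bins at 95% average nucleotide identity alongside isolates and metagenomic genomes from the whole genus, confirm with marker genes, and remap each species to its own reference.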